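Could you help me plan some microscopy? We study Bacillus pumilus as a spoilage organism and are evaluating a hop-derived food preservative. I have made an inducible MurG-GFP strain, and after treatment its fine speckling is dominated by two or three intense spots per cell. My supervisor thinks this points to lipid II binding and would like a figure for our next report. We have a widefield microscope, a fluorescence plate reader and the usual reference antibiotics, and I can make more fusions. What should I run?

MurG follows fluid membrane domains, and in Bacillus subtilis these cluster when valinomycin depolarizes the cell. The protein stays on the membrane and forms large foci, as it also does with lipid II binders. Your intense spots could therefore reflect either action. The useful clue is what becomes of the fine speckling.

That knowledge is qualitative and comes from one drug per class in rich medium at 30°C. Your first task is to see whether the reference drugs behave the same way in B. pumilus.

First, find doses of the preservative, valinomycin, vancomycin and nisin that cut exponential growth by 50–70% without lysis. Try valinomycin near 10 µg/mL with 300 mM KCl, alongside that medium without drug.

Second, treat at an OD600 near 0.3, because growth phase affects the starting pattern. Photograph at 10 and 30 minutes, and reject cells that have lost phase density.

Third, and with most care, make three separate calls for each cell: large foci, small foci and cytoplasmic fluorescence. All three references should give large foci. Valinomycin should spare some small ones, though fewer with time. Vancomycin should eliminate them, and nisin should also push MurG into the cytoplasm. Stain with DiIC12 to see whether the fluid domains cluster similarly. If the references look alike in your species, do not classify the preservative by MurG.

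Fourth, measure depolarization using DiSC3(5) together with a GFP-MinD fusion. Plant compounds can interfere with the dye, and MinD alone can respond to non-depolarizing drugs.

Fifth, superimpose GFP-MreB images taken 30 seconds apart. Full overlap indicates that wall synthesis has stopped, and displacement indicates that it continues. Assess only unclustered MreB on the membrane, since membrane-active compounds can produce immobile clusters.

Build the report's mechanistic claim on those last two assays, with MurG as supporting evidence.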